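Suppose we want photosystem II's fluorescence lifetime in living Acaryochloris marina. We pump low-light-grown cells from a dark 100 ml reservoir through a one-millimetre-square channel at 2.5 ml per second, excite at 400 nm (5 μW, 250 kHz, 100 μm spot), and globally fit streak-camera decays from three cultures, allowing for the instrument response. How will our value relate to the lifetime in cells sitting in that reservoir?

We would expect to measure the same lifetime as in the reservoir, where darkness leaves photosystem II centres essentially open. The laser could undo this by closing centres while we observe them, which would lengthen the decay, so we estimate the dose.

The mean flow speed is 2.5 m/s, so a cell crosses the spot in about 40 μs and sees about ten pulses. Each 20 pJ pulse contains around 4 × 10⁷ photons, or 5 × 10¹¹ per cm². Taking a rough photosystem II cross-section of 10⁻¹⁴ cm², we excite about 0.5% of centres per pulse. That gives roughly 5% by the time a cell leaves, and only 2–3% averaged over the measurement, too few to shift the main decay component appreciably. Closure cannot accumulate between passes, because centres reopen within milliseconds and the reservoir takes about 40 seconds to turn over.

Our value should therefore closely match the lifetime in the dark reservoir, and we can report it as that of photosystem II with open centres.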